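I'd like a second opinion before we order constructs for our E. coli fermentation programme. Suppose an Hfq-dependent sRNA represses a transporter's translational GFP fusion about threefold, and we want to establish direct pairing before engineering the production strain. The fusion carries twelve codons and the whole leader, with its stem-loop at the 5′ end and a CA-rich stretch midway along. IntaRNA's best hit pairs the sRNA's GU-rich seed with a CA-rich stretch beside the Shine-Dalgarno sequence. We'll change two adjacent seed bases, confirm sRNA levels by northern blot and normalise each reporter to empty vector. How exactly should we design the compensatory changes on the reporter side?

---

What would the usual design be? I would change the two reporter bases opposite the seed mutations and look for restored repression. That assumes the predicted site is the one being used.

Is that safe here? The leader has two CA-rich stretches, and a GU-rich seed could pair with either. IntaRNA's ranking doesn't settle which works in cells. An upstream site can matter because CA-rich sequences can enhance translation. Repression need not involve covering the Shine-Dalgarno sequence.

What would the two mutations actually change? The seed mutation weakens pairing at both stretches, while the reporter mutation repairs only one. If the midway site does the work, rescue fails despite direct pairing. If either site suffices, the reporter mutant stays repressed by the original sRNA. Both outcomes could mislead me.

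Are other problems larger? The northern blot covers an unstable mutant sRNA. The 5′ stem-loop probably stabilises the transcript, and I would leave it intact. Normalising to empty vector handles modest changes in basal expression, provided fluorescence stays well above background.

Which bases would I choose? I would align the seed against each stretch separately and pick two adjacent positions paired centrally in both duplexes. Where possible, I would change seed G to C and the opposing reporter C to G. For a seed U, I would use A and change the opposing A to U. These swaps roughly preserve pairing strength and leave true mismatches with the original partners. The new sequence should create no start codon or Shine-Dalgarno mimic.

I think the midway site is a substantial risk, though I can't tell whether it dominates or shares the job. I would order three compensatory reporters, changed at the Shine-Dalgarno neighbour, the midway stretch and both. Test these and the original against both sRNAs and empty vector. I expect the double mutant to give the clearest switch in specificity, with the singles showing which site contributes.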